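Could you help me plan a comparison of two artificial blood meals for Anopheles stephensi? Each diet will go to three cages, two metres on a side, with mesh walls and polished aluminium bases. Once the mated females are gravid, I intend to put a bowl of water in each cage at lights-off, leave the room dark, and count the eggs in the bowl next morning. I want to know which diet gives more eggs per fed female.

What catches my eye is the expanse of shiny metal around one unlit bowl. In large cages with reflective aluminium floors, laboratory Anopheles gambiae often leave eggs on the floor when their dish is in darkness. Your species might not share the habit, but if it does, bowl counts will understate production and a good diet could look poor. Settle this before comparing diets.

1. Clean the cage floors, then collect from gravid females for a couple of nights exactly as you planned.

2. Search the whole floor each morning, and count the eggs there as well as those in the bowl. This matters most, since the bowl alone cannot distinguish eggs never laid from eggs laid elsewhere. If the floor has very few, keep your original plan.

3. If it has more, aim a dim lamp at the bowl and leave it on for the entire dark period. I would try the lowest setting at which the bowl stands out, though you may need to adjust it. A lit dish serves for routine collection with An. gambiae, but I couldn't promise you any particular gain.

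4. Alternate nights with and without the lamp. Keep the bowl in one position, and clean the floor before every night so that old eggs are not counted again.

5. For each night, divide the bowl count by the sum of the bowl and floor counts. Compare this share between lit and unlit nights, as raw numbers also depend on how many females were ready to lay.

If eggs are reaching the floor and the lamp raises the bowl's share, fit the same lamp in all six cages and run it on every collection night for both diets.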